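In mouse kidney cryosections, a rabbit antibody to the C-terminal end of the protein agrin, followed by a 12 nm gold secondary, labels the glomerular basement membrane very sparsely. Fluorescence readily detects agrin in this dense filtering matrix. Reading sparse gold as scarce protein would therefore be a mistake.

For this antibody and tissue, add an unconjugated bridging antibody that binds the primary, then gold directed against the bridge. This reveals agrin's two layers, though the size of the gain isn't established. Gold conjugates may penetrate the matrix poorly, or the unbridged method's conjugate may simply be a weaker reagent.

For other agrin antibodies, other matrix proteins, human tissue or other dense matrices, pilot both methods on adjacent sections.

For a rabbit primary, use goat anti-rabbit IgG as the bridge and 12 nm anti-goat gold. Unbridged sections need anti-rabbit gold. Avoid goat serum and prefer IgG-free bovine serum albumin (BSA), because anti-goat antibodies bind goat IgG and can recognize bovine IgG. Use fixed, thawed cryosections about 200 nm thick on coverglass, at room temperature unless stated.

1. Refix in 4% paraformaldehyde for 20 minutes, wash, and quench with 50 mM glycine in phosphate-buffered saline (PBS).
2. Block in 2% BSA/PBS overnight at 4°C.
3. Apply primary in blocking buffer overnight at 4°C. Wash in PBS three times for 20 minutes each.
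4. Apply the bridge and wash again. Try two to three hours at your fluorescent secondary's concentration first, then titrate.
5. Apply gold at 1:15 in blocking buffer for two hours.
6. Wash three times for 10 minutes each, fix in 2% glutaraldehyde, and process for deep-etch electron microscopy.

Judging from antibody size, the bridge adds up to roughly 10–15 nm between target and particle. Layers about 135 nm apart remain distinct, but do not rely on bridged labeling to separate positions 10–20 nm apart.

No bridge is needed for fluorescence in this matrix or for gold labeling of the cell-surface protein podocalyxin. Neither success guarantees gold labeling of matrix.

In your pilot, give each method a no-primary control and count particles per length of basement membrane. If the unbridged method shows a clear pattern above background, omit the bridge. If only the bridged method does, use it. If both fail, test each conjugate on an exposed antigen, using a primary from the same host species and the bridge where required. Replace reagents that fail there. If they work, confirm your primary by fluorescence and try smaller gold.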